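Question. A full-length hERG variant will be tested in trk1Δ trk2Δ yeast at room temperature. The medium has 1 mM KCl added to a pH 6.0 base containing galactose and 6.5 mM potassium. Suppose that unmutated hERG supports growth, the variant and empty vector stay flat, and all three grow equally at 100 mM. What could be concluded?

Model answer. Toxicity is an unlikely explanation, since the variant grows normally at 100 mM.

A negative at one customary dose can mislead, because a capable but weak system stays silent when undersupplied. Thus hERG can fail at 1 mM potassium yet rescue at 5–10 mM. That trap requires a real shortage, however, and the base brings this medium to 7.5 mM.

Poor uptake channels should be tested just below the empty vector's growth threshold, and about 7.5 mM is the recommended starting point for hERG. Results differ between laboratories, so check the controls, which here separate properly. Score the experiment as usual: the variant impairs hERG's ability to rescue growth.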